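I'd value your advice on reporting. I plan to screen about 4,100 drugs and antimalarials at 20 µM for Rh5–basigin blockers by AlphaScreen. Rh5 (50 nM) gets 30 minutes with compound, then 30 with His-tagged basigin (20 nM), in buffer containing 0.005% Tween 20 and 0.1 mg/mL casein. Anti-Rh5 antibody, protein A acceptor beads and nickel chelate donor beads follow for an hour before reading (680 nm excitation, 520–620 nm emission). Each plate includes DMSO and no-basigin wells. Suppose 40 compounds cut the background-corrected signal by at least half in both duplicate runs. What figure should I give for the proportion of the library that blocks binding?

The obvious figure is 40 out of 4,100, or about 1%. But that counts compounds that dim the signal, so what else could do that? At 20 µM, a compound might quench singlet oxygen, absorb the excitation or emission light, or release the His tag from the nickel beads. Tween and casein discourage aggregation but prevent none of these. The DMSO and no-basigin wells only set the assay window, and interference would repeat faithfully in both runs.

Could that explain much of your list? It would take only one interfering compound in a hundred to explain all of it, which is quite plausible in a library containing coloured, redox-active and chelating drugs.

So I would report "a primary hit rate of about 1% (40 of roughly 4,100)" and leave the proportion of blockers undetermined, since few or none may be real. Counter-screen the 40 against an unrelated protein pair with the same beads and capture chemistry, then test the survivors for dose-dependent blocking by a bead-free method such as surface plasmon resonance. Count only those that pass as blockers.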